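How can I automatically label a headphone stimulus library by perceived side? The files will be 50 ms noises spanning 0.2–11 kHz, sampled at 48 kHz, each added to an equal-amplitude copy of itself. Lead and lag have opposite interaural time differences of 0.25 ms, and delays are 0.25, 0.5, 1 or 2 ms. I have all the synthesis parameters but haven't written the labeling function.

Best answer: Each file is a comb-filtered signal, with differently spaced teeth in its two channels. Wherever two such patterns are compared, the sign of the difference can depend on where you look, so even a large local difference may say little about the overall judgment.

The obvious function would try average interaural phase, find a tie, and break it with levels at 500–750 Hz. That would label your 0.5 ms files as lagging, by an apparently safe margin of roughly 8 dB or more, although people mostly hear them on the leading side.

Test for agreement across frequency instead. With delay D and time difference T in seconds, evaluate 2|cos(πf(D+T))| for the lead-side ear and 2|cos(πf(D−T))| for the other, for f from 200 to 11,000 Hz. If the lag-side ear is never weaker, the level cues unite and pull the image there. If the advantage alternates, the lead prevails, helped by the overlap itself, plausibly because its timing dominates during the envelope rises that listeners emphasize. Your function should therefore return the lagging side for 0.25 ms, and the leading side for 0.5, 1 and 2 ms.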